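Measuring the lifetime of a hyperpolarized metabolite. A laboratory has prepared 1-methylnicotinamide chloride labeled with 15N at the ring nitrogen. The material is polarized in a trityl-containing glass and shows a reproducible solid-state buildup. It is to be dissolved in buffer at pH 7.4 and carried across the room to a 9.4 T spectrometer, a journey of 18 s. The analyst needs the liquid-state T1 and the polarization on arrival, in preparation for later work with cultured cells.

The first decision is whether the labeled nitrogen can tolerate low field at neutral pH. In nicotinamide itself, the exposed ring nitrogen loses its polarization within seconds, possibly through proton exchange. That compound is transferred in ordinary water at pH 12–13, with no protective additive or transfer magnet. Its lifetime improves far above its pKa, while D2O fails to rescue neutral samples and appears harmful in base.

Here, however, the ring nitrogen carries a methyl group. It cannot take up a proton, and the compound survives neutral transfer. Strong base would only risk degrading it, so the usual procedure applies.

1. Polarize the sample until the buildup levels off. Meanwhile, tune the probe, shim and calibrate the flip angle α on a thermal sample.
2. Dissolve in the planned pH 7.4 buffer, carry the solution over promptly, and record the elapsed time.
3. Acquire a series of small-angle spectra at a fixed repetition time TR, for example 10° every 3 s, until the signal has faded.
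4. Integrate the peak in each spectrum and fit a single exponential to obtain T1obs.
5. Remove the loss caused by the pulses with 1/T1 = 1/T1obs + ln(cos α)/TR. The logarithm is negative, so the corrected T1 is the longer of the two.
6. Record a fully relaxed thermal reference. Divide the first hyperpolarized integral by the reference integral, correcting for scan number, receiver gain, concentration and the sine of each flip angle. Multiply this enhancement by the thermal polarization, about 3.3 parts per million for 15N at 9.4 T and room temperature.
7. Measure the final pH and temperature, and report them with the transfer time.

Evidence on low-field behavior in these compounds is limited and varies between laboratories. Confirm survival locally by repeating the dissolution with a slightly longer carry, which should reduce the signal only modestly.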